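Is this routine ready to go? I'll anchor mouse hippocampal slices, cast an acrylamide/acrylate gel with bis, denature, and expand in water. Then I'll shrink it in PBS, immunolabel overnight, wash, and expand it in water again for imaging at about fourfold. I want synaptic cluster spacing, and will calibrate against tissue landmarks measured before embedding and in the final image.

Best answer: People often worry that a gel won't return to the same size after PBS, but your calibration uses its final size, so that's covered.

Expanding twice makes this resemble protocols where a material undergoes a second round of chemistry, and groups left from the first can react again. In iterative expansion, bis leaves spare vinyl groups on one gel, and the next gel can bond to them, probably impairing its swelling. That's why uncleaved gels are treated with APS and TEMED in monomer-free water between castings.

For that to happen, a second gel has to polymerize. You swell the same gel twice, and add only buffer, antibodies and water in between. Its spare vinyl groups have no growing network to join.

Go ahead as written, without a quench. Change the water until the gel stops growing, image it, and divide your distances by the measured expansion factor.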